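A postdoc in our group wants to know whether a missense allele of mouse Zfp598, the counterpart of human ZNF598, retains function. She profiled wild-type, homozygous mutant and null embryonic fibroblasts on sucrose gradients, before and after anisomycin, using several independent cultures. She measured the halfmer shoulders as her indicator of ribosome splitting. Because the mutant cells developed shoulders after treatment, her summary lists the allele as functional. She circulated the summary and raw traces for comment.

**Review.** The shoulders cannot establish that this allele works. In human cells, anisomycin induces halfmers even after ZNF598 has been deleted, so a dead allele could pass her test. Some of the signal may come from splitting, but its presence does not show that. Her first step should be to look for the same shoulders in the null fibroblasts. If they are similar to those in wild type, normalising to the null will only divide by a tiny difference and inflate the noise.

The informative question is whether the mutant still shifts polysomes into 60S and 80S. An inactive allele should resemble the null, retaining more polysomes under stress and accumulating less of both peaks. She should include 80S even though it is not an obvious product of splitting.

I suggest the following reanalysis.

1. Measure the polysome, 60S and 80S areas, dividing each by the total ribosomal signal. Use one rule to separate the halfmers, and give them their own panel.
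2. Within each genotype, subtract the untreated value from the anisomycin value to get Δ. Use the null's actual response, which may not be zero.
3. Calculate percentage loss of function for each region as 100 × (Δwild type − Δmutant)/(Δwild type − Δnull).
4. Combine by averaging only the regions where wild type and null are clearly distinguishable above replicate scatter. Investigate any disagreement, and derive the uncertainty from independent cultures.
5. Compare untreated profiles across genotypes, because lighter ribosome loading can masquerade as defective disassembly. If they differ, assess elongation with harringtonine runoff and puromycin labelling.

The expected pattern comes from one human neuroblastoma line, and the combined score has not been validated in mouse fibroblasts. Her wild-type and null cells will show whether it transfers. If they barely separate, she should run a time course starting near 500 nM anisomycin before classifying the allele.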